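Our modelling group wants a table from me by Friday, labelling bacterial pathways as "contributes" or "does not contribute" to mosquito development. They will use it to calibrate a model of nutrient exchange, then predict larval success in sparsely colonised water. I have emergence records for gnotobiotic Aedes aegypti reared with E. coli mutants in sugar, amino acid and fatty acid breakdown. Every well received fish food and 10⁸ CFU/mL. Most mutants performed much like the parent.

Any false negative I send becomes a false assumption in their model. They want predictions for bacteria that start scarce and live off the diet, whereas my records come from wells probably stocked with nutrients by the inoculum itself. Tighter error bars would not bridge that gap. On Friday, the apparent negatives get the label "no effect detected at 10⁸; unresolved".

To resolve them, I need each mutant and its parent at roughly 10³ and 10⁸ CFU/mL simultaneously, using washed cells, plate-verified doses, identical rations and sterile controls. First I will establish that the parent works at the low dose, increasing it if necessary. Then come 14 days of daily scoring, plus viable counts from water over time and from fourth instars.

From a binomial fit of adult ~ strain * dose + (1 | replicate), with corrected low-dose contrasts, I will assign labels:

- Reduced emergence with normal counts means "contributes", pending complementation.
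- Reduced emergence with reduced counts means "possibly a growth or colonisation defect".
- An interval excluding meaningful loss means "dispensable at this dose and diet".

Anything else stays unresolved. Masking has support only for fatty acid breakdown, so the sugar and amino acid rows could go either way.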